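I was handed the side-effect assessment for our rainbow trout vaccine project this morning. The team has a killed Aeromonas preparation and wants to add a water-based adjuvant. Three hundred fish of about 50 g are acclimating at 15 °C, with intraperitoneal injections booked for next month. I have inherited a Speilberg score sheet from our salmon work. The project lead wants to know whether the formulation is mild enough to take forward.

What would this sheet actually detect? It would mostly detect adhesions. Pigment does not feature until grades 5–6, and trout can have it with no adhesions at all. I cannot assume that leaving out oil makes it rare, since bacterin alone may mark a sizeable share of fish.

I need five groups: uninjected, buffer, antigen alone, antigen with our adjuvant, and an oil-adjuvanted reference. Without buffer fish, I could blame the vaccine for pigment caused by injecting.

I will sample at weeks three and ten. Swelling and bacterin spots may recede while oil-related pigment grows, so either date alone could mislead me.

At the bench, I will weigh and measure each fish and note distension before picking up the scalpel. My ventral cut must avoid the injection site. Fluid gets one box and vaccine residue another.

Then comes the essential addition. Beside the Speilberg number, I will enter one grade for pigment and another for adhesions, each running from 0 to 3 for none, single, moderate and extensive. I must expose the fat beneath the injection site every time, as that is the likeliest place for spots.

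None of those numbers reveals microscopic damage. Even from clean-looking fish, I will fix the site and its fat, anterior kidney, spleen, liver and heart. I want hematoxylin and eosin for inflammation and necrosis, plus martius scarlet blue for fibrin. Red deposits within vessels would suggest thrombosis, though a vaccine link remains unproven. Unvaccinated trout also show fibrin, melanomacrophages, Mott cells and liver vacuolation, so I will compare timing, location and frequency against concurrent controls.

For each date and score, I will run Kruskal–Wallis and Dunn's tests, and list all findings as affected/examined. I will check K = 100 × weight (g) / fork length (cm)³ against the fluid records before calling anything good condition.

The evidence behind these expectations is slim, so my own counts must settle how common each reaction is. They will not tell me whether small spots matter to the fish.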